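A receptor-free bacterium is meant to show what an antibacterial protein does when it has nothing to bind. Colicin N needs a surface sugar to make E. coli leak potassium, yet deleting an enzyme that supplies the sugar's precursor leaves leakage nearly normal. Possibly enough receptor remains to capture a small dose.

Biochemists meet a similar surprise when they replace one of three cysteines anchoring an enzyme's iron-sulfur cluster. After the cluster is chemically rebuilt, the supposedly disabled enzyme can keep over half its activity, probably because excess iron and sulfur fill the weakened site. In both cases, a hindrance is mistaken for an absence.

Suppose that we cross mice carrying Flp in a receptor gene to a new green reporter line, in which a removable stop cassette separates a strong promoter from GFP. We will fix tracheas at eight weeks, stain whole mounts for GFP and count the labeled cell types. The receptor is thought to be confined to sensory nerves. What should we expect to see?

The easy prediction, green nerves on black, assumes that an intact gene behind an obstacle yields nothing. But obstructed systems often keep some activity, and sensitive detection makes it conspicuous. The cassette corresponds to the deletion or the lost cysteine, and antibody staining could magnify any remainder. The map would then credit the receptor with extra cell types.

The analogy cannot say which ones. That clue comes from a related reporter, Ai65F, which for unknown reasons can make real tdTomato in vessels of the trachea, bladder and gut without any Flp. The green line may or may not do likewise.

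Expect labeled nerves, then, and possibly other cells. Prepare tracheas from reporter-only mice with matching copy number, staining and exposure, and exclude labeling common to both genotypes before proposing present or developmental expression. Also test unlabeled sensory neurons for the receptor's transcript, since a cross that reports well in one tissue can miss most expressing cells in another.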